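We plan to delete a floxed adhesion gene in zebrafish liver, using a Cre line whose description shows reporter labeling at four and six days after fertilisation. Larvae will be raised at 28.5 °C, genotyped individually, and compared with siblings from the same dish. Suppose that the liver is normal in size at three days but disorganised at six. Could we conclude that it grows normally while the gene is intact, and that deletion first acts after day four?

Uneven rearing would be most people's objection, but siblings sharing a dish answer that.

I am more concerned that you take the youngest documented age for the starting age. Detection only puts a limit on how late an event began. Excision can precede it, and leftover protein can keep cells looking healthy for a while afterwards.

Your three-day livers might therefore be recombined already, and either living on stored protein or managing without it. You would date the deletion too late and could misjudge when the gene is needed.

In mice, AMH-Cre is commonly dated to E14–15, yet can turn on a ROSA26 reporter in essentially all Sertoli cells by E12.5, about a day before the target protein goes. Findings vary among labs, and for your fish this is only grounds for checking. Cross in a reporter, and score labeling and target protein separately at two, three and four days. Confirm excision by PCR on sorted labeled cells. If day two is positive, go earlier, and report onset between the last negative and first positive ages.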